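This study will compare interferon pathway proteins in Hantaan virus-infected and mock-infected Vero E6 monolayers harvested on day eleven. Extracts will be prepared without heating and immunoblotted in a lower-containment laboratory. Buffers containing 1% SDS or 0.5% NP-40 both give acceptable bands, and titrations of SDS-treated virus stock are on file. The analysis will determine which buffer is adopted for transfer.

Each complete buffer will be judged on infected monolayers, treated for 30 minutes at maximum cell load and minimum volume. Stock titrations and denaturing power will carry no weight, because cell-associated hantavirus can withstand unheated SDS. NP-40 is the preferred candidate, on limited evidence. The endpoint will be immunostained plaques from supernatant collected after reagent removal and at least 7–9 days on fresh cells. A run counts only if saline-treated infected controls and spiked lysate controls grow. Any positive treated replicate disqualifies that buffer, and a passing buffer still requires biosafety authorisation.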